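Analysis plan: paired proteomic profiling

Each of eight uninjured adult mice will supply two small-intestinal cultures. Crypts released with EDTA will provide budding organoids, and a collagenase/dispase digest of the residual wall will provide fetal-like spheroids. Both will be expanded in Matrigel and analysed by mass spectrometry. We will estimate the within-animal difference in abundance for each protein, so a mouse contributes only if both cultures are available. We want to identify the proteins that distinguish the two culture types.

The number of complete pairs depends chiefly on how the wall digest is seeded. Embedding it directly would forfeit about two-thirds of the pairs, a loss easily misread as variation among mice. An underlay beneath cells suspended in gel provides no attachment step. We will therefore let the cells attach from liquid before covering them, using these starting volumes for 24-well plates.

1. Set 150–200 µL Matrigel per well at 37°C.
2. Wash the pellet twice in basal medium (Advanced DMEM/F12 with antimicrobials) containing 2 mM EDTA, then twice in DPBS with 10% serum. Each spin is five minutes at 300 × g at room temperature.
3. Resuspend in liquid EGF/Noggin/R-spondin (ENR) medium and spread about 250 µL on each gel.
4. Leave for one hour at 37°C in 5% CO2 so that cells attach.
5. Gently remove the liquid and unattached material, overlay with 100–150 µL Matrigel, and let it set.
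6. Add 500 µL ENR with 10 µM Y-27632.
7. At 48 hours, change to basal medium and feed on alternate days, because spheroids left in ENR darken and shrink.
8. Look for cysts around day six. Passage them when expanded but still clear, then replate in ordinary domes every four to six days to lose the mesenchyme.

Crypts will go directly into domes and remain in medium with R-spondin.

We expect most or all mice to supply pairs. Because support for this comes from one laboratory, we will pilot a few digests in both formats and use the counts to set well numbers. Any failure will prompt a check of attachment before more mice are added.

Before harvest, spheroids must grow without mesenchyme or added growth factors. Purity will be judged by microscopy and epithelial markers, since the spheroids express some mesenchymal genes themselves. Paired protein differences may reflect lineage of origin as well as cell state or medium, and will be reported accordingly.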